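A chromatographer naturally expects a chain that gains charge to leave an anion-exchange column later. Some enzymes, however, add charged units alternately with neutral sugars, which shorten retention. On short chains the effects can cancel, so product is counted as unused starting material.

Likewise, a yeast-secreted protein that runs high on a gel seems intact. Yet it may be a fragment slowed by attached sugars, and only evidence for both ends shows that it is whole. In each case, position has been mistaken for identity.

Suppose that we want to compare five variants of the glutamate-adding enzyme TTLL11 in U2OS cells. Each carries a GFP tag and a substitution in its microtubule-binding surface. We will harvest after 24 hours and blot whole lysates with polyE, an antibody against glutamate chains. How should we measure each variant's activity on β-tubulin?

The antibody reports a modification that many proteins can carry, leaving mobility to identify the carrier. Whenever that is so, neighbours get counted as the expected species. The tubulin region, like the column peak or the high band, needs independent identification.

In HEK293T cells, TTLL11 modifies an unidentified substrate between α- and β-tubulin, even when its microtubule binding is impaired. Counting that band makes defective variants look active. In U2OS cells this is only a suspicion, so establish the pattern first.

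Run wild type, empty vector, inactive E441G and binding-defective I594W on a 10% gel (74:1 acrylamide:bis, pH 9), using an SDS grade that separates tubulins. Locate α and β with their own antibodies on the polyE membrane, and look for a band that matches neither and persists with I594W. Exclude any such band, and divide the polyE signal at the confirmed β position by total tubulin.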